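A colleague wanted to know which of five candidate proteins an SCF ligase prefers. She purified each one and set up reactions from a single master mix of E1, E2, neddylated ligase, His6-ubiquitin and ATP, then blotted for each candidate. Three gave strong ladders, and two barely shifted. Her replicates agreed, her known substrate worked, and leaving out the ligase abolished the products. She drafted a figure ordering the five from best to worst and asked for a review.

The order is not yet supported, because every reaction used His6-ubiquitin. That tag can strongly suppress modification of one substrate while sparing another substrate of the same ligase. A shared master mix therefore does not ensure a fair comparison. Replicates reproduce the bias, the dropout shows only ligase dependence, and the known substrate may simply tolerate the tag.

She should first run each weak candidate and one strong candidate with equal concentrations of His6-tagged and untagged ubiquitin, holding everything else fixed, including the E2. Adding Flag-ubiquitin would help separate a His6 effect from general intolerance of tags.

If only a weak candidate improves without the tag, her comparison was biased. If weak and strong improve similarly, she should suspect a general defect of the tag or stock. If neither improves, she should examine E2 choice, folding, ligase binding and priming modifications.

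The figure itself should come from these steps:

1. Combine 75 µM untagged ubiquitin with 0.2 µM substrate, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C. Include reactions without ligase.
2. Test Cdc34 and UbcH5b separately. Slow UbcH5b reactions may need 1 µM E2 and 150 nM ligase.
3. Stop aliquots in SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes, and blot for each substrate.
4. Measure the unsaturated, unmodified band, U, and calculate conversion as 1 − U(t)/U(0).
5. Rank by initial ligase-dependent conversion rate under matched conditions, since ladder intensities cannot be compared between antibodies.

Evidence for this tag effect is narrow and qualitative, so only her own comparison can show whether it applies here. Her three positives still count, although their order needs rechecking too. Whether the ligase regulates any of them in cells is a separate question.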